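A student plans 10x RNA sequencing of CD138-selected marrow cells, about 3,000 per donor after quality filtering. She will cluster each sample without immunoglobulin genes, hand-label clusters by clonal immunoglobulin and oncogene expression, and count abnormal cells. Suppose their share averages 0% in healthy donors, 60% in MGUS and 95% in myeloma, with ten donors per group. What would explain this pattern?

The readout is the fraction of recovered plasma cells lying in clusters with one dominant immunoglobulin and abnormal oncogene expression. It measures the clone's share of the plasma cell compartment, rather than total marrow infiltration.

Clustering and hand-labelling could misassign cells. However, plasma cells express immunoglobulin so abundantly that uniform light-chain and variable-gene use is easily distinguished from a polyclonal mixture. Because those genes are excluded from clustering, clonality provides a largely independent check. With no clone present, clusters would contain mixed kappa and lambda cells and score near zero, as the healthy samples do. Borderline cells might shift estimates by roughly a few percentage points, far short of gaps of 60 and 35 points.

Ambient RNA from broken tumour cells could also make normal cells look clonal, but an intact plasma cell's own immunoglobulin transcripts ordinarily far outnumber that background.

The pattern is therefore best explained by clonal expansion progressively displacing normal plasma cells. Healthy marrow is polyclonal, MGUS contains a clone alongside a substantial normal population, about 40% here, and in myeloma the clone makes up nearly the whole compartment.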